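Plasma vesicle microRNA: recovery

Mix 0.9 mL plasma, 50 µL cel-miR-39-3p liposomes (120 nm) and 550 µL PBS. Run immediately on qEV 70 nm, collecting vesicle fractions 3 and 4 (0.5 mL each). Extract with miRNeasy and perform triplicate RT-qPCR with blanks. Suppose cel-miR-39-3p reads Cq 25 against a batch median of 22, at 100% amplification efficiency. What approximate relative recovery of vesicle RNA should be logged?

Size exclusion separates particles by how much of the resin's pore volume they can enter. On a qEV 70 nm column, particles well above about 70 nm are largely excluded and emerge early, ahead of soluble protein. The liposomes protect cel-miR-39-3p from plasma RNases and carry it through the column, after which it shares the extraction and RT-qPCR steps with vesicle RNA.

The spike would mislead if liposomes eluted in different fractions from natural vesicles. That would require a substantial difference in size or resin binding. At 120 nm they fall within the vesicle range this column collects, where elution changes little with diameter, and immediate loading leaves little time for plasma to remodel them. Any modest, consistent offset also applies to the samples that set the batch median and largely cancels in the ratio. The spike is therefore a suitable measure of relative recovery.

At 100% efficiency, each cycle represents a twofold difference in template. This sample is 25 − 22 = 3 cycles late, so its recovery is 2⁻³ = 0.125 of the median.

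**Log approximately 12.5% recovery relative to the batch median, or eightfold lower.** This covers the combined isolation, extraction and detection process and is not an absolute yield. With clean blanks and agreeing triplicates, mark the sample as low recovery. If spike normalisation is used, subtract three cycles from its endogenous microRNA Cq values.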